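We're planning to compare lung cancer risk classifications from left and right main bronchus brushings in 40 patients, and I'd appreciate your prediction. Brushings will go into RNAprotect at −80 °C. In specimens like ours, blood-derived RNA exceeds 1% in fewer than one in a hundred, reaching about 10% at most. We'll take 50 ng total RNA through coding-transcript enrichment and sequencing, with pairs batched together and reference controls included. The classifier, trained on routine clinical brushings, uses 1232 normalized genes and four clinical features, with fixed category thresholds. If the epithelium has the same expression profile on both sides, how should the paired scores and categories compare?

The useful starting point is what your classifier learned from. It was trained on routine clinical brushings, so it relies on mostly epithelial RNA with the usual small admixture of blood and inflammatory cells. Your specimens are the same kind of material, and their blood content gives no reason to think they fall outside that experience.

One side could still bleed more than the other. Coding-transcript enrichment would retain globin and leukocyte transcripts, and normalization would not remove their gene-specific contributions. However, at 1% blood RNA, epithelial transcripts are barely diluted, and substantial changes are confined to genes expressed far more strongly in blood. The classifier would have to weight those heavily to shift much, which is unlikely after training on brushings with incidental bleeding. Among your 80 specimens, you would expect fewer than one, on average, to exceed 1%. A rare specimen near 10% might shift somewhat, but changing its category would also require a threshold within reach of that shift. Blood is therefore unlikely to affect your overall comparison.

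Ordinary measurement noise also meets fixed thresholds, so two almost identical scores can receive different labels. Batching pairs together removes most run-to-run differences, the four clinical features are identical within each patient, and independent counting errors tend to average out over 1232 genes. The remaining scatter should be small relative to differences between patients.

If the epithelial profiles match, I expect closely agreeing scores, a mean left–right difference near zero, and the same category in the large majority of your 40 patients. Any few disagreements should be between adjacent categories in patients close to a cutoff. Globin and leukocyte counts would be worth inspecting for an isolated large discrepancy, but your plan needs no additional blood-removal step.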